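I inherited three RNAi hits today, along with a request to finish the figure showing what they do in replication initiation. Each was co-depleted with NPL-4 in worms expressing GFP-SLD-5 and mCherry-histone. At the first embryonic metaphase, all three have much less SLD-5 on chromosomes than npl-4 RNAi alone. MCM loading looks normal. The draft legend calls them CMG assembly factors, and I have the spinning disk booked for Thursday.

Before I keep that legend, I need to ask what else could empty a metaphase plate. A helicase that assembled but never became active could do it. SLD-2 depletion leaves little mitotic CMG despite allowing GINS recruitment. Perhaps inactive CMG is unstable, though that is unproven. More metaphase images cannot settle this, so I need to see initiation itself.

Replication starts while the chromosomes are still condensed from meiosis, and unwinding opens them. Either defect should keep them compact long enough for bound SLD-5, my GINS reporter, to stand out.

1. I will deplete each hit without npl-4 RNAi. Alongside untreated embryos, I need cdc-45 RNAi for failed assembly and the mcm-10 deletion for delayed activation.
2. I will film the female pronucleus, next to the polar body, from the end of meiosis II. This matters most, because by pronuclear migration I will have missed it.
3. I will time decondensation and measure chromosomal SLD-5 against nucleoplasm, taking cutoffs from the controls.
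4. A delay without chromosomal SLD-5 will mean failed assembly, provided licensing and nuclear SLD-5 are normal. A delay with persistent SLD-5 will suggest failed activation, and I will then confirm that CDC-45 is there too.

For a strong activation block, I expect no TIM-1 accumulation and few RPA foci, with rnr-1 RNAi as my positive control for foci. Early EdU incorporation should fall, but it would with either defect.

If a hit looks normal, I cannot dismiss it yet. I can tag the gene with GFP, use GFP RNAi, verify signal loss and switch to mCherry reporters after checking those tags. I can also look for a longer delay in the mcm-10 deletion. Any hit essential for assembly might have a later role that I cannot see this way.

For now, the legend will say only that mitotic CMG is reduced.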